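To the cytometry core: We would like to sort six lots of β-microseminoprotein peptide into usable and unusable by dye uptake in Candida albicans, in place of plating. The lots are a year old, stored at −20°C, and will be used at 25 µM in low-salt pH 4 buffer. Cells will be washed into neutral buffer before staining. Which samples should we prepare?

Reply: Acid interfering with the stain would be the usual concern, but your wash takes care of that. I am more interested in your judging old material solely by how it performs. Anything that picks up an inhibitor while it waits can perform as badly as something destroyed, since the inhibitor accompanies it into the test. Calcium inhibits these peptides, so a sound lot could leave your cells unstained and end up in the bin.

In plating assays, stored lots can look inactive even at pH 4 with no calcium added, and EDTA brings killing back. Bound trace calcium is probably responsible. I would suspect the same on a cytometer, but plate a portion to confirm that staining tracks death.

For each lot, send replicates of peptide alone and peptide premixed with 25 µM EDTA, incubated with cells for four hours at 37°C. Score these against buffer alone and EDTA alone, respectively, so that harm from the chelator isn't credited to the peptide. Include known active peptide with EDTA too. Before rejecting any lot, repeat it and try 50 µM EDTA, with a matching EDTA-only sample.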